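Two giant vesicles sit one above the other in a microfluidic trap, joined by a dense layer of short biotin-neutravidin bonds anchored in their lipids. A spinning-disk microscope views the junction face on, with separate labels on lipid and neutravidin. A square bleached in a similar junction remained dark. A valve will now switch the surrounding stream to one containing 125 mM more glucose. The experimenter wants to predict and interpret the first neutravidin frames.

Question 1. Will the junction remain evenly bright?

No, it should develop dark holes. Predicting uniform brightness from the bleached square confuses thermal motion with motion under load. Water blisters stretch the bonds, creating a steep chemical potential gradient that pushes them intact toward close contact.

First check that the pressure jump ΔΠ exceeds about c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. A 125 mM step should be enough for this linker. Then draw nearly linker-free holes without prominent rims, and expand the junction by roughly their area. If bonds are conserved, the surrounding brightness changes by the ratio of initial to remaining adhered area, which may be close to one.

Question 2. What difference does the dense packing make?

It changes where the holes form and how large they are. Their fractional reach inward scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is junction radius and K is membrane water permeability. Their size, spacing and distance from the edge scale as √(αz/K), where α is Darcy water mobility and z is gap height. Packing reduces both D and α, so expect a ring of small, closely set holes around a mostly unbroken centre. These relations come from theory and simulation and have only qualitative experimental backing.

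Question 3. How could the experimenter tell moved bonds from broken ones?

She should acquire both channels as the valve switches and verify that holes coincide with membrane bulges. She should then add up background-subtracted neutravidin intensity over the adhered area in each frame. A constant sum favours movement, whereas a fall exceeding photobleaching suggests rupture. Conservation has limited support so far, so several pairs are needed. Early frames matter most, because bonds appear to arrest again over minutes and blisters may bud. In a sparse junction, blisters would also wander and merge, erasing the pattern.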